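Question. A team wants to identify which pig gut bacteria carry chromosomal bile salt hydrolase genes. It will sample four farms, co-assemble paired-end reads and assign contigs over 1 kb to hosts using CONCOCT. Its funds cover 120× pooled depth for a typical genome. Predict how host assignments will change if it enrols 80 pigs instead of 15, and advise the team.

Model answer. The change increases the number of measurements while leaving the total information collected, the reads, constant. More measurements offer more contrasts, but each rests on fewer events. Once many are close to zero, an analysis that approximates counts as continuous values can lose more through distortion than it gains through contrast.

Depth per pig falls from 8× to 1.5×. CONCOCT adds pseudocounts, takes logarithms and fits Gaussian clusters, an approximation that suits sparse data poorly. A short hydrolase contig from an uncommon bacterium becomes more likely to be separated from its genome or attached to another. Host assignments may therefore worsen, and the team could credit the wrong species with the enzyme.

At a fixed budget, extra samples can harm a coverage-based binner while helping one that models counts. The team should either use about 15 pigs from contrasting farms, retaining each animal's coverage separately, or use all 80 and fit a multinomial mixture to the raw mapped-read counts. That model gives a handful of reads only the weight it deserves. Findings differ between laboratories, so before enrolling animals the team should simulate a comparable community at 120× over 5, 10, 20, 40 and 80 samples, and compare both methods' precision and recall against the known hosts.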